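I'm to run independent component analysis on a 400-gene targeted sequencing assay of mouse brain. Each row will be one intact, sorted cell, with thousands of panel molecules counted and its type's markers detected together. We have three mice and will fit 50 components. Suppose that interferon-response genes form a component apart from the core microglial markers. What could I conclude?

Tiny sampling units and a limited panel make me pause. If observations are too sparse for related features to coincide, a decomposition can split up what belongs together. That is probably why cell-sized spatial bins give single-gene components, and why pooling transcripts into 40 µm squares helps.

But that explanation needs poorly counted fragments. My rows will be whole cells with their markers jointly detected, so the covariation is there to be read. I have no reason to pool them.

I'll normalize and fit cell by cell as usual. A separate interferon component would support an expression program that varies apart from microglial identity, though it wouldn't establish a new cell type. I'll report its genes, which cells score highly, and whether all three mice show it.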